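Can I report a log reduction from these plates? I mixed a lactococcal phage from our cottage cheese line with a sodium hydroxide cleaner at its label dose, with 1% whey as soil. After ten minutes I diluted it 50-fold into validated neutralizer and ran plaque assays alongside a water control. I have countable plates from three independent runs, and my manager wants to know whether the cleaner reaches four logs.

**Best answer:** Most people would compare the treated and control titers directly, and here that is right. It can mislead with polymeric biguanide (PHMB), which can gather intact phages into clumps that each make one plaque. Titers that jump around across times and dilutions are the warning sign. Your cleaner is sodium hydroxide, which gives consistent inactivation curves, so go ahead. Calculate PFU/mL as plaques × 50 ÷ (mL plated × dilution), then take log₁₀(control titer ÷ treated titer) for each run. Compare the mean and spread with your four-log target.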